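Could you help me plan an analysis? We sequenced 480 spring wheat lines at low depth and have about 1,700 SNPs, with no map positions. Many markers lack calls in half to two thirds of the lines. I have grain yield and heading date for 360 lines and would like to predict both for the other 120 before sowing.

Keep markers with up to about 70% missing, and impute all 480 lines together, without phenotypes.

I would use random forest regression. Begin with marker means. From the most complete marker to the least, fit 100 trees to its observed calls using the other markers, and replace its gaps with unrounded predictions. After each pass, calculate sum((new − old)²)/sum(new²). At the first rise, keep the previous matrix; otherwise finish at ten passes.

If you hide known calls as a check, median per-marker R² may be near zero. Don't retreat to means on that account. Prediction pools relationship information over many markers, so faint signals may add up. The advantage over means tends to be largest with heavy gaps like yours, just where recovery looks worst.

Decide by running GBLUP on the forest-filled and mean-filled matrices with identical, repeated cross-validation folds. Compare correlations between predicted and observed values separately for yield and heading date, including within subpopulations. A gain isn't guaranteed, so use each trait's winner to predict your 120 lines.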